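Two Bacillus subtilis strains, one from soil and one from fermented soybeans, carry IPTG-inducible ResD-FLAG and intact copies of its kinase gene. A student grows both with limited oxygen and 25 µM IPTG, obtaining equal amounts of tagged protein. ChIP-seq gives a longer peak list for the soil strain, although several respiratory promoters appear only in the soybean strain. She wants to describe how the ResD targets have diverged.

**Does the longer list indicate more active ResD?**

No. At equal abundance, phosphorylation can differ about fivefold. For some regulators, less phosphorylation weakens promoter peaks while adding peaks elsewhere, so either list could omit shared sites.

**What should she do next?**

She should run replicated ChIP-seq on both strains at 25 and 100 µM IPTG, confirming increased protein and including untagged and uninduced controls. For every condition, she should measure shifted signal over total signal on Phos-tag gels, using cold, unboiled extracts and a heated control. Under identical thresholds, a site is shared if each strain passes at either dose. She should also report each dose and compare enrichment site by site against phosphorylation, keeping promoters and other locations apart.

**Does absence at both doses establish divergence?**

No, because induction may not compensate fully. Support for two doses is thin, and results elsewhere are mixed. She should relax the enrichment cutoff, check which sites change in a kinase-deficient derivative of the more phosphorylated strain, and then seek sequence explanations.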